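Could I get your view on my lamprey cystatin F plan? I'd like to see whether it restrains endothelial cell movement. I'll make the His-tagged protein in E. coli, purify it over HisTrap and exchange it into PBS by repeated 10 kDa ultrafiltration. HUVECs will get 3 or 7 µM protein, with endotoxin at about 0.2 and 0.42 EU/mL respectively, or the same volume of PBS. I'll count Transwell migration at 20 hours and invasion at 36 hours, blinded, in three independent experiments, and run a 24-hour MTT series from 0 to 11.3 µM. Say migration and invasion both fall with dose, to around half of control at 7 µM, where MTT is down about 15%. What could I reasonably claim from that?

The endotoxin catches my eye first, because it rises with your protein dose and HUVECs respond to LPS. Could it be producing the dose response? At roughly 10 EU per nanogram, your top level of 0.42 EU/mL is about 0.04 ng/mL. That is around or below the threshold for even mild inflammatory activation, and I'd expect it to take orders of magnitude more to halve migration. So endotoxin isn't a credible explanation at these levels.

Next I'd set the MTT result against the size of the effect. If the whole 15% drop represented lost cells, and the rest moved normally, you would count about 85% of control. You have 50%, so the remaining cells would still be migrating at roughly 60% of the normal level. The 24-hour MTT covers your 20-hour migration assay well. Invasion runs 12 hours longer, so its viability comparison is less direct, but it agrees with the migration result.

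With blinded counts and a consistent trend across three experiments, you could reasonably say that recombinant lamprey cystatin F inhibits HUVEC migration and invasion in vitro in a dose-dependent way, by about half at 7 µM. Report the 15% fall in MTT signal alongside that, noting that it is too small to account for most of the migration effect, and give the endotoxin values in your methods. Yes, that would be good evidence that the protein restrains endothelial cell movement.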